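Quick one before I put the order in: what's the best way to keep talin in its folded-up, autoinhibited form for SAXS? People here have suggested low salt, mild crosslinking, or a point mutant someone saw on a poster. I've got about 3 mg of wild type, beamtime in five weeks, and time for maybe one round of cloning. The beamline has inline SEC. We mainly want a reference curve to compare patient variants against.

Use wild type in low salt with inline SEC, and skip the cloning. Crosslinking or a stabilizing mutation could mask the differences you want to see in the variants.

- Start with 20 mM HEPES pH 7.5, 75 mM KCl, 1 mM TCEP and 2% glycerol.
- Beforehand, spend about 0.5 mg on SEC-MALS at 75, 150 and 500 mM salt to confirm a compact monomer that opens as salt rises.
- At the beamline, inject about 50 µL at 5 mg/mL onto a small Superose 6 column, and include a 500 mM run as your open control.
- Run variants in the same buffer batch, ideally also at 150 mM, where weakened autoinhibition may show more clearly.

Keep crosslinking for a negative-stain check if the curves are ambiguous.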